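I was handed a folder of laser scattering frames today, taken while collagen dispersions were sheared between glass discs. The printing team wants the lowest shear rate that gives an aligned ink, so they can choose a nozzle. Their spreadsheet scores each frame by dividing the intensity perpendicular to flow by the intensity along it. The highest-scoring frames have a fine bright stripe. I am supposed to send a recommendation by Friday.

These frames form as the beam scatters from everything it crosses, including both discs and the optics. A stripe from the glass would land directly in the score's numerator, and I could end up recommending a shear rate that aligns nothing.

So I first need sample-free frames with the same beam position, polarizers, exposure, and gain. Above all, I need them at several lower-disc angles, and preferably upper-disc angles, since one frame might happen to catch clear glass.

If stripes appear, I will clean or reposition the glass and repeat the run. For stubborn ones, I will size sectors from the blanks and treat those pixels as missing in every frame. That may remove the numerator altogether. In that case I must drop the ratio and examine the remaining azimuthal profile, reporting alignment as unresolved if the peaks are hidden.

If all blanks are clear and the stripe follows shear reproducibly after cleaning and reloading, I can estimate a threshold for micron-scale alignment. Before promising aligned fibrils, I will also ask for birefringence measurements.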